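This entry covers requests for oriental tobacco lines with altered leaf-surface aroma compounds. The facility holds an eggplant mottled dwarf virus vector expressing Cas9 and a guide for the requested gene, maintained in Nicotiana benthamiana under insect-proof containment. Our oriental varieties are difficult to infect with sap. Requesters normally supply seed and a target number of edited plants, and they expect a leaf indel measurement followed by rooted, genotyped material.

1. Assign tobacco to the rootstock position. It edits roughly three times better there than as the scion, despite what phloem flow toward growing shoots suggests. Evidence is limited, so compare both orientations for other hosts or viruses.
2. Decapitate six- to eight-week-old tobacco, keeping several leaves and buds to supply harvestable shoots. Insert a wedge-cut N. benthamiana scion into a 1 cm split and wrap it.
3. Heal for seven days at 27°C and 80% humidity under continuous light to establish the union. Then use 25°C and 16-hour days.
4. Rub fresh infected sap onto two scion leaves and rinse. Allow about four weeks for tobacco symptoms.
5. A week later, sequence each homeolog in young, symptomatic rootstock leaves to find the best tissue.
6. Calculate regenerants as edited plants needed divided by half the leaf editing fraction, plus a margin, because infected cells apparently regenerate poorly.
7. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks, then root without hormone.
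8. Genotype and run RT-PCR separately, since edited plants may retain virus.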